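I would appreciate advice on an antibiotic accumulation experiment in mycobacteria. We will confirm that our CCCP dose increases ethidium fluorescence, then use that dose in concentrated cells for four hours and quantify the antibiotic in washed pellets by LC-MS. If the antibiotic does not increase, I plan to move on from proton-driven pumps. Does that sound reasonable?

Keep those pumps under consideration. In Mycobacterium abscessus, CCCP can raise ethidium without detectably raising linezolid, although depleting a transporter from a proton-driven family does raise it. Your system needs checking too.

First, test both compounds with and without CCCP in one culture, matching the antibiotic assay's density, medium and duration. If ethidium stays flat, try diluting the cells or titrating CCCP. Describe unchanged antibiotic as "no detectable CCCP effect". Then measure the antibiotic after knocking down and complementing each candidate. Pursue those showing a reversible rise, without claiming direct transport.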